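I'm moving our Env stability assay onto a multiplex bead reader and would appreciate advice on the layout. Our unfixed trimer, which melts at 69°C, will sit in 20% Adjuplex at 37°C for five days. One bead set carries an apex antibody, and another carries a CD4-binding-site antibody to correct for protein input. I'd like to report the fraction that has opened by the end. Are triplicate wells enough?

Bead signals arise only from protein that retains the captured epitope, and carbomer-lecithin can eliminate detectable binding at both your sites within three days, despite thermostability. Saponin complexes leave about half after a week. Your endpoint may just compare two backgrounds, however many replicates you run.

Spend the wells on 0, 2, 6, 12, 24, 48 and 72 hours, with adjuvant blanks. Report each bead set's linear-range response as a percentage of its untreated starting response. Few trimers have been characterized this way and detection limits vary, so verify with native gels.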